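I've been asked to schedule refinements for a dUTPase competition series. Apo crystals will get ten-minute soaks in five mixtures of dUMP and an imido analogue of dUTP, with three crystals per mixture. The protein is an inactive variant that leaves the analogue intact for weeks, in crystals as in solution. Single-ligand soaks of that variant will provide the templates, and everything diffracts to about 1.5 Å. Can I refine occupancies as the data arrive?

Crystal-to-crystal scatter is the obvious concern, but triplicates will show its size. More interesting is that I'm locking two shapes and letting their shares float, so a mistaken shape would leak into my numbers. It reminds me of artery indentation fits that assume a surface coat and so overstate the stiffness of bare cells.

With active enzyme, product made in the crystal can keep an inverted pose that soaked dUMP misses, mimicking an intermediate. I'd then need fully aged analogue co-crystals as my reference.

But that takes cleavage in the crystal, and this variant performs none. Every bound dUMP will have arrived from solution, exactly as in its template. I'll solve the single-ligand soaks first, then refine the fifteen mixtures against them as they come in, reporting the mean occupancy and spread for each ratio.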